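Dear Mara,

When a preparation falls short, how do you know which way to turn the dial? People who make porous polymer beads disperse an oily solution in water. Adding oil enlarges the pores at first, but a little more makes them small again, possibly because slow hardening lets the pore-forming ingredient escape.

Molecular biologists face something similar when enriching sequences through two successive annealing steps. Prolonging the first sharpens the enrichment, but uses up the unpaired strands on which the second depends, until nothing can be amplified. For unrelated reasons, both methods punish someone who keeps adding more of what helped.

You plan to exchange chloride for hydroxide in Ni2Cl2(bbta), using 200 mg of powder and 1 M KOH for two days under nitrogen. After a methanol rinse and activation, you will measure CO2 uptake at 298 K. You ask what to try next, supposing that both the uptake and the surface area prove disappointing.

Your dial is hydroxide concentration, and you are starting high. Like small pores in the beads, a low area won't tell you which side of the optimum you are on. In the cobalt analogue, KOH can produce significant Co(OH)2, probably by drawing metal out of the framework. If nickel behaves likewise, nonporous Ni(OH)2 would dilute your sample, and harsher treatment could lead you to abandon a good sorbent. This is only a suspicion, and even for cobalt the results vary between labs.

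Look for Ni(OH)2 by diffraction, then try the weak-base method used for cobalt on fresh material. Give 20 mg three room-temperature soaks of 24 hours, each in 20 mL of fresh 1 M aqueous ammonia, followed by three days of water washes. Keep the trial small, because ammonia can itself extract metals as ammine complexes. Compare residual chlorine, diffraction and surface area with the KOH batch, and scale up only if chloride has gone and the framework remains intact.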